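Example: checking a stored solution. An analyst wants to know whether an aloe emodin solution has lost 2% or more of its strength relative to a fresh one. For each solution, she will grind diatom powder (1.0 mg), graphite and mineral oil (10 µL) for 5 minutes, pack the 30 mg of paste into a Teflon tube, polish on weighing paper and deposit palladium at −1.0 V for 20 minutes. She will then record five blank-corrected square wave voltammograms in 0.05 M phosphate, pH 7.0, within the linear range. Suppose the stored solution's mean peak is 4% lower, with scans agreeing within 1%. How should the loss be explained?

Before blaming storage, I need to ask what the 1% agreement measures. Each solution gets its own freshly made electrode, so five scans show only how repeatably that one surface responds. The comparison between solutions also includes every difference between two electrodes.

Those differences could easily be large enough. An error of 0.05 mg in the diatom powder is 5%, viscous oil is hard to dispense at 10 µL, and hand grinding, packing, polishing and palladium deposition all affect the active area. I'd roughly expect sensitivity to vary by several percent between preparations, whereas detecting a 2% loss needs the comparison to be good to well under 1%. Blank correction removes background but leaves sensitivity differences untouched.

Aloe emodin could have degraded or precipitated, but I can't attribute this 4% to either. Electrode variation alone could explain it, so the result neither establishes nor excludes a 2% loss. She should alternate fresh and stored solutions on the same electrode, rinsing between them and bracketing with fresh solution to correct for drift and carryover. If that isn't precise enough, HPLC against a fresh standard would be the better test.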